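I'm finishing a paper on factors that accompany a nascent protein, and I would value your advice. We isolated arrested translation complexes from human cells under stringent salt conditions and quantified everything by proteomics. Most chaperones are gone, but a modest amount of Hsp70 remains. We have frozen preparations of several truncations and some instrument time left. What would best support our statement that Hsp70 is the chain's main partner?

Spend the time establishing Hsp70's binding site. Survival alone is weak support, because stringent salt can remove the 40S and apparently create Hsp70 sites on the remaining 60S.

Begin with your present tables. Normalise iBAQ values to the 60S average, confirm roughly one chain per particle, and look for 40S depletion with eIF6 recovery. That combination signals a bare subunit interface.

Then measure the truncations, provided that they were prepared identically and span unfolded and folded states. Plot Hsp70 and eIF6 against length.

Reserve the largest share for crosslinking. Use 1 mM DSBU for an hour at 25 °C in HEPES, magnesium and 100 mM KCl, without arginine. Include the whole ribosome, associated factors and chain in the search. See whether Hsp70's substrate-binding domain reaches the chain or an interface protein like eL24, and require chain links elsewhere as a control.

Claim binding if you get direct contacts and length dependence. With constant levels and ribosomal contacts alone, call it probable background. That interpretation rests on sparse evidence, and only gentler or in-cell work can address the cellular partnership.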